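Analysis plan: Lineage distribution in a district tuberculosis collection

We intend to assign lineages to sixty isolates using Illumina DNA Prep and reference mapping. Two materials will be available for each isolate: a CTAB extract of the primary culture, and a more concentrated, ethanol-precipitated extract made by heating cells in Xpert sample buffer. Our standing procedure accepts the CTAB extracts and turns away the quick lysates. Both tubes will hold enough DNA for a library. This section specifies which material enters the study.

Lineage calls come from mapped reads, which exist only if an extract first yields a library. Whether it does depends on how the cells were lysed, and concentration is a poor guide.

Turning away quick lysates can be a mistake. GenoLyse extracts of uncontaminated, DNase-treated cultures, after ethanol precipitation and bead clean-up, map about as well as CTAB extracts, though the evidence is limited. Had those been on offer, a paired comparison of mapping and depth could have justified accepting them.

Our quick lysates, however, were made with Xpert buffer and heat. Such extracts fail library preparation even at high yield, for reasons that are unknown. The precipitation they have received does not rescue them, and neither would CTAB purification. The standing procedure therefore gives the right answer, and we will spend no library reagents on these tubes.

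We will sequence the CTAB extracts made directly from culture, review mapping and depth as usual, and report the proportion of isolates in each lineage. The buffer extracts will be excluded.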